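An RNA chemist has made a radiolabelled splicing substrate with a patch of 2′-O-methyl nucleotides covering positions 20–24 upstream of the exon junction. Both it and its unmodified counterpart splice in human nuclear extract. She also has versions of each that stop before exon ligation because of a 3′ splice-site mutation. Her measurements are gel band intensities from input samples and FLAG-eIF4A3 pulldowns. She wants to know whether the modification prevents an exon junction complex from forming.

Begin with the ways a labelled molecule reaches the beads. Let T be the total signal of one RNA species entering a pulldown. A fraction d carries bait in a deposited complex, and a further fraction r carries bait merely recruited to the spliceosome. With capture efficiencies a and b and background B, mild conditions give

P(mild) = T(ad + br) + B.

An input lane containing a fraction f has signal I = fT. Recovery is therefore

R(mild) = f(P − B)/I = ad + br.

This sum cannot reveal d. Methylation could abolish deposition while stalled RNA still comes down through r.

The two terms differ in stability. Adding 1% Empigen BB disrupts recruitment, but eIF4A3 locked around RNA by MAGOH–Y14 endures with no crosslinking. If s is the relative yield of deposited complexes in the detergent, then

R(Empigen) ≈ sad.

Only deposition remains. Because the proteins also stay bound to one another, the same expression holds for Y14, with its own efficiencies, although its link to RNA is indirect.

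The procedure follows from these terms.

1. To get bait into d, supply FLAG-eIF4A3 or FLAG-Y14 extract throughout about two hours of splicing, as later exchange is minimal. A tag-only reaction supplies B.
2. To observe r alone, include a stalled substrate with a first exon of about 15 nucleotides, too short for deposition. Its eIF4A3 signal should vanish in Empigen.
3. Split the uncrosslinked reactions. Bind and wash one portion in 20 mM HEPES pH 7.9, 200 mM NaCl, 2 mM MgCl₂, 0.2% Triton X-100, 0.1% NP-40 and 0.05% deoxycholate, and the other in this buffer plus 1% Empigen.
4. Apply proteinase K, extract the RNA and run it with 12% of each portion's input, making f = 0.12.
5. Estimate s as R(Empigen)/R(mild) for unmodified spliced mRNA. Resistance is established only qualitatively, for one substrate family, so s cannot be assumed to equal one.
6. Compare R(Empigen) between matching modified and unmodified species. A fall to background with both baits means that the modification prevents stable assembly, whatever the mild lanes show.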